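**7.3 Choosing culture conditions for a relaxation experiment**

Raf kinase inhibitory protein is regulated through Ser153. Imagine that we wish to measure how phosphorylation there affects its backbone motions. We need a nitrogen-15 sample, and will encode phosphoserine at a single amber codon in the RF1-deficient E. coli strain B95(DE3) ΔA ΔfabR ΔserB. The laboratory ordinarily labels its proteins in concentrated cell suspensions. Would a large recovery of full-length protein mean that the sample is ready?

It would not. In this strain, high-density labelling produces abundant full-length reporter protein, most of it without phosphate. Growing the cells warm and at low density largely restores phosphorylation, to roughly 80–90% or better.

Inoculate 100 mL of complete labelled medium with 1 mL of an overnight non-inducing culture. Shake at 37°C, add 0.11 mM IPTG when OD600 reaches about 0.8, and collect the cells about 4 hours afterwards. Compare the purified protein with an unphosphorylated control on a Phos-tag gel. Nearly all should migrate more slowly, and that is the preparation to use for relaxation measurements.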